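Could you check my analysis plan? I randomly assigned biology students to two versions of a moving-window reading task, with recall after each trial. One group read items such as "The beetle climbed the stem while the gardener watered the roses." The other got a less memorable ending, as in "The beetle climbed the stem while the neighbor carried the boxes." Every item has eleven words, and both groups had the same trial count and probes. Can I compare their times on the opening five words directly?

The usual approach is to compare the shared words directly, and its weakness is that identical words need not give a fair baseline when total sentence length differs. Longer sentences can cut times by about a quarter, even on words that precede the addition.

Your items all have eleven words, however. You swapped endings without extending them, so that confound is absent. Go ahead and fit log(RT) ~ version * trial + (1 | participant) + (1 | item) to the opening words, standardizing trial and adding supported random slopes. You need no extra control group.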